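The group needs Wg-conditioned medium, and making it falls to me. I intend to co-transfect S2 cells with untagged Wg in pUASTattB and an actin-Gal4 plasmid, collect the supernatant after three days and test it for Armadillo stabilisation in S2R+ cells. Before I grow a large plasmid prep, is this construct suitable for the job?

Recovering a transgenic line requires injected animals to mature and breed, and that is where untagged Wg in pUASTattB can kill, even without Gal4. Reports from different labs conflict, so if I wanted flies, I would use pJFRC81-Insulated-GGA at ZH-86Fb and count survivors beside a benign control. But my S2 cells only have to secrete protein for three days, and I am deliberately switching expression on. No animal has to develop. I'll prep the pUASTattB construct and transfect as planned, with empty-vector medium as my negative control.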